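Can an essential component become a hindrance? Yeast can be engineered so that a receptor delivers a tagged protein for destruction when auxin is added. Very abundant receptor can leave more target than a moderate supply, possibly because it engages target and destruction machinery separately. Needing some of a component does not make more of it better.

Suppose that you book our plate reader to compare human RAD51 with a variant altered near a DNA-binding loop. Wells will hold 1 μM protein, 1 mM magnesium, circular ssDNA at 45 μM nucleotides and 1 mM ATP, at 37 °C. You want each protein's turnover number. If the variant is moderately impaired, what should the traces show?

This design floods an assembly with one of its partners, which risks lowering the output it was meant to secure. DNA is the counterpart of the receptor, and ATP hydrolysis of target destruction. Expect wild type to run below its best, with a trace that may overlie the variant's. The resemblance is only in the pattern: RAD51 may be spread into shorter filaments, but that is unproven.

Its activity is known to crest near three nucleotides per protomer, and surplus DNA can hide an almost twofold deficit. We therefore advise centring your comparison on 3 μM nucleotides, with additional wells at 0, 1, 2, 4, 6, 10 and 30 μM for each protein. If the variant crests lower at the same concentration, weak binding is an unlikely explanation. If it crests further along, verify its concentration and measure binding directly.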